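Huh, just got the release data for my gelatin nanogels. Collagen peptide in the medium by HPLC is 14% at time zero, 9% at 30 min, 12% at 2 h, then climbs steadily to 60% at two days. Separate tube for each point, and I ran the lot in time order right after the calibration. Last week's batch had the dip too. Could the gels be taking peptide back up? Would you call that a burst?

Reuptake is possible, but I'd first suspect carryover, because your time zero sample ran straight after the calibration, presumably the top standard. The same run order would reproduce the dip each week.

Inject the top standard followed by two blanks, then rerun the early samples in shuffled order with blanks between them. If the first blank shows peptide and time zero drops, strengthen the needle wash and add blanks after calibration.

If 14% holds, consider handling. A time zero tube processed cold or straight after vortexing may separate differently, leaving gels in the supernatant. Repeat 0, 15, 30, 60 and 120 minutes in triplicate with prewarmed medium and identical separation, which also shows whether five percentage points exceeds your scatter. Alongside, add peptide to blank nanogels at the concentration corresponding to 14%, with a peptide-only control. Loss only with gels supports reuptake, perhaps from the change in pH or salt. Loss in both means adsorption, so switch to low-binding tubes.

I wouldn't call it a burst, since nothing is gained over the first two hours. Peptide present at time zero is usually leftover free or loosely bound material, which you can check by assaying the final wash. I'd describe roughly 10% initially free, pending the rerun, followed by sustained release to 60% at 48 hours.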